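How can a protein sit on the cell surface and escape a surface label? I've been reading about mouse TMC1, which reaches the membrane yet takes up little of the biotin reagent that tags external lysines. Its lysines are probably pressed against the membrane or tied up in a salt bridge. What I take from this is that a label counts only the sites it can get at.

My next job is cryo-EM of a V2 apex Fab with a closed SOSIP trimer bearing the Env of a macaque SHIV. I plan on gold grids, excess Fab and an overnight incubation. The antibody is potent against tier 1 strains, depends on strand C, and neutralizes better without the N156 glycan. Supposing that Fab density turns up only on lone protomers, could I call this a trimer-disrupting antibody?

That claim would rest on one patch being reachable in a tightly assembled protein, and a patch tucked away looks just like one that isn't there. My epitope corresponds to the lysines, and the adjacent protomers to the membrane. Loose protomers would collect Fab simply because nothing shields them, and I'd report destruction while missing an intact complex.

So I couldn't. The Fab may require the occluded-open state, with protomers swung outward but still joined. Support is limited to a few Fabs in negative stain, so for my construct this is only a suspicion.

With TMC1 one can change the readout, but I need this very Fab, so I must change the antigen. The neutralization gain tells me to try N156Q, leaving N160 and the stabilizing changes alone. Since some N156 mutants lose PGT145 binding and give more non-native particles, I'll test binding before purifying on PGT145, and look for intact trimers by EM before any Fab goes in. Then I'll image mutant and parent with Fab. If I'm right, the mutant should show whole, decorated trimers.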